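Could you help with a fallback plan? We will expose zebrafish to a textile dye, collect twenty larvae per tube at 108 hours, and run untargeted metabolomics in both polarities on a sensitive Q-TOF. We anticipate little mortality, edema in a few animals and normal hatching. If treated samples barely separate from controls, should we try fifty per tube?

I notice that visibly different animals will share a tube. When only a minority changes, the unchanged majority drags the average toward baseline. Geneticists can similarly overlook a regulatory protein specific to one cell type by testing DNA regions from all cell types at once.

Your edematous larvae may carry most of the metabolic response. Fifty per tube would contain the same proportion of them, so the dye would still look nearly inert.

Try going down to one. A single larva can deliver as many quality-filtered features as ten, possibly because extra material brings saturation and ion suppression, though that explanation is untested. Not every lab finds equal coverage, so compare one, two and ten on your instrument first.

If singles hold up, expose about 16 embryos per concentration in separate wells, then score and freeze them individually. Extract 8–12 per condition, normal and abnormal, each in 500 µL of 80% isopropanol. Keep pools for quality control, and label every larva's phenotype on your principal component plot.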